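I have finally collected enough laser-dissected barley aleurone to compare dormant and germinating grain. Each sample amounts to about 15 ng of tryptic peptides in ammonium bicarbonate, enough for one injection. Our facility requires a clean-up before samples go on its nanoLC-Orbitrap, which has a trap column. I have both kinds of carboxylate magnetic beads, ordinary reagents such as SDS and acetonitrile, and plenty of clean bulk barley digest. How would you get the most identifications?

Use your beads for SP2 peptide clean-up, but put polyethylene glycol (PEG) into the digest first. Without a carrier, some peptides disappear, probably onto surfaces. A PEG blend at 0.01–0.1% can lift identifications and signal above even those of unprocessed digest, with late-eluting peptides benefiting most.

Leave the SDS on the shelf. It is a workable carrier at 250 ng, where as much as 5% can be cleared, but that tolerance does not extend downward. Near 10 ng, only about 0.1% clears adequately, and 1% can wipe out some three quarters of identifications.

Start by preparing 2% total PEG in water, using equal shares of sizes 200, 400, 600, 3000, 4000 and 8000. For 0.1%, pipette 0.75 µL into 14.25 µL of digest. For 0.01%, dilute the stock tenfold beforehand.

Next, blend your hydrophilic and hydrophobic beads 1:1, wash them, and add 6 µL at 50 µg/µL. Bring the mixture to 95% acetonitrile with 399 µL and pipette up and down. After 5 minutes on the bench and 2 on the magnet, draw off the supernatant. Give the beads two washes, resuspending them in 500 µL of acetonitrile each time.

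Recover the peptides in two 54 µL elutions of 2% acetonitrile. Pool these, spin for 10 minutes at 20,000 × g, and transfer the liquid. Concentrate and acidify it, with PEG 20,000 at 0.001% in the injection vial.

Experience with this approach is slim, so try it on 15 ng aliquots of bulk digest before touching the aleurone. Prepare three each with 0, 0.01 and 0.1% PEG, plus three unprocessed. Graph peak width and log2 intensity ratio by retention time, watching for late-gradient losses, and take the lowest dose that gives the whole improvement. Tell the facility too, since traces of PEG remain and their long-term effect on instruments is unknown.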